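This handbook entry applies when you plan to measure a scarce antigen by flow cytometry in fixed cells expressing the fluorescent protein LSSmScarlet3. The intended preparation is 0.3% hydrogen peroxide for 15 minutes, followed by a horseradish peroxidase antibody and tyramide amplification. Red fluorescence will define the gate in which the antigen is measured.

1. Measure two spare aliquots first. This peroxide treatment eliminates purified LSSmScarlet3 fluorescence in buffer, and a comparable loss in fixed cells, which is unconfirmed, would empty your gate.
2. Give one peroxide and one buffer for 15 minutes, to separate peroxide's effect from handling.
3. Wash and remeasure at identical settings. Compare after-to-before ratios of background-subtracted intensity, and positive fractions, because dim cells disappear first.
4. If they match, confirm once through the full stain and proceed. If peroxide does worse, first try a far-red dye-conjugated antibody, which needs no peroxide.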